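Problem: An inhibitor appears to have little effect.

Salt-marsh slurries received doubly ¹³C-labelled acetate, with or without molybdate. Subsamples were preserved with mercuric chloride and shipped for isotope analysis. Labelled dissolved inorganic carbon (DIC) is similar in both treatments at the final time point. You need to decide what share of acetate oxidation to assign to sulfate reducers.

Possible cause: Respiration may have continued in transit, even with generous mercury. Inhibited bottles leave more acetate for surviving cells, so their late samples can catch up and conceal the inhibition. Autoclaved controls and stored standards will not show this.

Check: Use unpoisoned aliquots frozen immediately at −20 °C at each sampling, including zero. Measure their labelled acetate, S, and test each matching vial:

[DIC] × (sample ¹³C atom fraction − natural atom fraction) ≤ 2 × (S₀ − Sₜ).

Remedy: Remove and report vials that break this limit by more than the combined measurement error. Refit both treatments, accounting for withdrawals, headspace, dilution and the labelled fraction of acetate, before calculating the inhibited share. If nothing was frozen, repeat with paired aliquots before concluding that sulfate reducers contribute little.

Limits: Values under the ceiling are normal because cells also assimilate acetate, so passing does not prove fixation worked. How often mercury fails is unknown. Add label to fixed water from live slurry and compare fresh with stored vials. If labelled DIC climbs, strengthen fixation or shorten storage.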